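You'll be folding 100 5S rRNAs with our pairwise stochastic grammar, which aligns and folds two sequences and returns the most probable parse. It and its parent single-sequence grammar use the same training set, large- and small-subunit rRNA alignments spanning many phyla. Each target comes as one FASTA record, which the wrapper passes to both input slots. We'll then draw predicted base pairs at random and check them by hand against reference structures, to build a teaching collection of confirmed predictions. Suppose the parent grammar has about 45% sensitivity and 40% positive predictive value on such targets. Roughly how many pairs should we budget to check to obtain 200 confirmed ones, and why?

We are sampling predicted pairs, so positive predictive value sets the cost, and the parent's 40% would give us 200/0.40, or 500 checks. Sensitivity only sets the supply. With roughly 35 true pairs per molecule, the parent would recover about 1,600 across the set, which is ample. Sampling noise would move our total by only about 55 checks either way.

Now we ask whether the pairwise grammar inherits that 40%. A sequence paired with itself supplies no covariation, so we cannot expect the usual comparative gain. It is tempting to conclude that we simply recover the parent, given the shared training set. But we can write each parse's probability as that of the first sequence with its structure, multiplied by the probability of an identical second sequence given that structure. Even if the first factor matches the parent, the second can change which parse wins.

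Our grammar learned that second factor from rRNAs spanning many phyla, where stems often change through compensatory substitutions and many unpaired bases are strongly conserved. It will treat our artificial perfect conservation as evidence, plausibly in favour of loops. The effect compounds, so an illustrative penalty of 0.7 per pair would cut a six-pair helix's odds roughly eightfold. We could then get far fewer pairs, perhaps only the most reliable ones, or different folds altogether. The size and even the direction of the change in precision depend on parameters we have not seen, so 500 is only a guess for this wrapper.

Since the duplicate adds no information, we should fold these single records with the parent grammar and budget about 500 checks, or 550 with a margin. Carrying that budget over to the self-paired predictions runs a real risk of misjudging both the workload and the supply of correct pairs.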